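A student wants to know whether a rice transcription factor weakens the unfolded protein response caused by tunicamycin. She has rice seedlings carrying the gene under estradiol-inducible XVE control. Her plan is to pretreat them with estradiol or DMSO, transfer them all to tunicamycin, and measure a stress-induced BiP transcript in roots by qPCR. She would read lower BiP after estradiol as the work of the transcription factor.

That reading would credit the transcription factor with anything estradiol does by itself.

**1. Why consider the inducer at all?**

In Arabidopsis seedlings accumulating the metabolite MEcPP, estradiol pretreatment dampens unfolded protein response markers even without an estradiol-inducible construct. This is not established for rice or tunicamycin, but controlling for it costs only two more groups.

**2. Which groups should she grow?**

She needs the parental cultivar with matched DMSO (1) or estradiol (2), and the inducible line with matched DMSO (3) or estradiol (4). All four receive tunicamycin in the same experiment, with biological replicates.

**3. How does she reach a verdict?**

She calculates y = Ct(reference) − Ct(BiP) per replicate and averages each group. Provided estradiol acts equally in both lines on this log2 scale, the construct contributes (y4 − y3) − (y2 − y1). She tests this as the genotype × estradiol interaction in a two-way ANOVA, with its confidence interval. If the lines drop similarly, she reports no evidence of a transgene effect. If the interval lies wholly below zero, she concludes that activating the construct lowers BiP.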